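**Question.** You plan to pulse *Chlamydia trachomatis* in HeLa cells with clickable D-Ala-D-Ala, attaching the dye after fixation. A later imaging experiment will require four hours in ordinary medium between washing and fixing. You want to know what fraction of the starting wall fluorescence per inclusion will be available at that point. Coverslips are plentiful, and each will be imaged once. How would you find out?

**Model answer.** Cumulative photobleaching is no concern, because each coverslip is stained after fixation and imaged only once.

The job resembles a turnover measurement, since it follows a labeled pool over time. Such a pool can look inert when new arrivals replace its losses. In *Chlamydia*, probe retained after washing keeps entering the wall, so steady fluorescence can conceal rapid breakdown.

That misleads only someone who infers a rate. Here the quantity wanted is the amount present at four hours, and label incorporated after the wash is just as useful for imaging.

An ordinary chase is therefore correct. Pulse and wash replicate coverslips, then fix half immediately and half after four hours in ordinary medium. Stain them together, image with identical settings, and divide the later background-subtracted integrated fluorescence per inclusion by the starting value.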